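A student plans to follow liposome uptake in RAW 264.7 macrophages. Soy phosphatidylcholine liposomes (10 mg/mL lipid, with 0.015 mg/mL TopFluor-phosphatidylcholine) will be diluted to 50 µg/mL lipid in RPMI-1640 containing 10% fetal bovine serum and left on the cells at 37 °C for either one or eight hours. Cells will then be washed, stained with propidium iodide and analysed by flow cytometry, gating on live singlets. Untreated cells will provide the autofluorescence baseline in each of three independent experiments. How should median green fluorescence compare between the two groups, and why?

The 200-fold dilution leaves only about 75 ng/mL TopFluor-phosphatidylcholine, roughly 80 nM, on the cells. Toxicity could distort uptake, but this trace of labelled phospholipid, carried in a well-tolerated lipid in serum-containing medium, is very unlikely to injure macrophages within eight hours. Propidium iodide gating also excludes cells with leaky membranes.

Median green fluorescence should therefore be clearly higher at eight hours than at one, probably severalfold after subtracting autofluorescence. Macrophages continually endocytose liposomes, and the label accumulates in endosomes, lysosomes and other cell membranes faster than it leaves. The increase need not be eightfold, because uptake can slow and some lipid is recycled out of the cells.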